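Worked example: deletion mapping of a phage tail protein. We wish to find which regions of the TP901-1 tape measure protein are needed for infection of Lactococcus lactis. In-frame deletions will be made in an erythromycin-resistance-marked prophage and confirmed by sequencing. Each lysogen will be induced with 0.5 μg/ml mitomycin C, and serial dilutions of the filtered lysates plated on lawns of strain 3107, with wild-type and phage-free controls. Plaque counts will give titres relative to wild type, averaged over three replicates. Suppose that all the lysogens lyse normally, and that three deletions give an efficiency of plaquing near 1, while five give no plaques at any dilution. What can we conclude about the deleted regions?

Your comparison assumes that mutant and wild-type lysates contain similar numbers of complete particles. Normal lysis does not establish this, because holin and endolysin work regardless of tail assembly. Since the tape measure protein scaffolds the tail, a deletion could leave only tailless heads, which would fully explain a zero titre.

It also assumes that an infection is equally likely to become a visible plaque. Wild type completes the many rounds required before the lawn matures, but a mutant that delivers DNA inefficiently may never do so. A ten- or hundredfold reduction per round could erase plaques altogether, especially for a temperate phage whose plaques are already turbid. That is plausible for a protein involved in DNA delivery, and plating more lysate would not reliably reveal it.

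You can conclude that three regions are individually dispensable for plaquing on 3107, while the other five deletions prevent visible plaque formation. You cannot yet call those five non-infectious, and some may well still deliver DNA. Use your marker to test this: infect 3107 with each filtered lysate and count erythromycin-resistant lysogens, which require only one entry event, including lysate-only and cell-only controls. Normalise to particle numbers and examine tails by electron microscopy to separate failed assembly, failed entry and inefficient infection.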